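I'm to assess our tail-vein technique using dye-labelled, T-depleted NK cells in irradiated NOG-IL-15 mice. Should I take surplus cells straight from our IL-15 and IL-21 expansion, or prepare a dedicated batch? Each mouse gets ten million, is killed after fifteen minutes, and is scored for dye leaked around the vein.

Contaminating T cells would worry most people, but ours are depleted. What catches my eye is material going directly from culture into a test, bringing its condition along. Haemophilus grown on little heme can later yield erratic RNA, probably because its reserves run out.

Freshly expanded NK cells can similarly stay activated, which probably explains the weight loss they can cause at 24–48 hours. Labs report mixed results, so longer experiments should check whether two to four cytokine-free days prevent it.

But that reaction needs time, and an outcome it can influence. These cells may well be activated, yet my mice are killed at fifteen minutes, and leakage depends on where the needle went. I'll use the surplus straight from the flask, then label, count and inject as usual.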